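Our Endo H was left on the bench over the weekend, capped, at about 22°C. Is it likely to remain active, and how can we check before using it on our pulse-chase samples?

It's very likely fine. Endo H is a robust enzyme, and a capped tube should lose little activity over a weekend at 22°C. Put it back at its recommended storage temperature and run a quick test.

RNase B is the easiest substrate. Denature about 5 to 10 µg in the supplied denaturing buffer at 95 to 100°C for ten minutes, cool, add reaction buffer and split it. Give one portion your usual amount of enzyme, one a tenth of that and one none. After an hour at 37°C, run them on a 15% gel and stain with Coomassie. The band should drop from roughly 17 to 15 kDa. The diluted reaction helps reveal partial loss, particularly beside an unaffected tube if you can borrow one.

Alternatively, digest a spare zero-chase sample under your exact conditions. Cargo that is still in the ER should shift completely, and this is the more relevant test if you have the material.

If digestion is complete at your usual dose, carry on. If it's partial, replace the tube before committing valuable samples, because undigested protein looks just like Endo H-resistant cargo that has reached the Golgi. Including the zero-chase sample in every digest will guard against that in the real experiment.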